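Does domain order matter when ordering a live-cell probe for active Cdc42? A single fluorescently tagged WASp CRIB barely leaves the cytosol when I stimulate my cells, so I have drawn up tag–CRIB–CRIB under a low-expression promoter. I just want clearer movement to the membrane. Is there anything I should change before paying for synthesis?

Yes, order CRIB–tag–CRIB and dimericTomato–CRIB instead. With WASp, the avidity gained from neighboring copies can park the probe on the membrane before you stimulate, and your promoter won't protect you. Splitting the copies with the fluorophore, or letting the tag dimerize, partly avoids this and still improves on one domain. The dimer roughly doubles cytosolic depletion. The warning rests on images of a single construct, so look at your own unstimulated cells alongside free fluorophore, and abandon any version that already draws a strong outline.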